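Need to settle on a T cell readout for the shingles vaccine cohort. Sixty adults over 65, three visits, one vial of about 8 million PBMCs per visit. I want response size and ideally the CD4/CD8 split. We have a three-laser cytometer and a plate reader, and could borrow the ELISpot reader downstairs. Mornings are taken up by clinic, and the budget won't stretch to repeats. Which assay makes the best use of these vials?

I'd use intracellular cytokine staining. It gives response size and the CD4/CD8 split from one vial, and fixed cells can wait until clinic is over. Assuming the vaccine is Shingrix, use overlapping gE 15-mers and expect mostly CD4 responses, with CD8 often near background.

1. Thaw in the afternoon, keeping each person's three visits in the same run. Expect roughly 4 to 6 million viable cells after resting.
2. Rest overnight, then plate 1 to 1.5 million cells each for gE (1 to 2 µg/ml per peptide) and matched DMSO, plus half a million for an SEB positive control.
3. Start stimulating early that afternoon, with anti-CD28/CD49d in all wells. Add brefeldin A after two hours and incubate for another four, using a programmable block to cool the cells and hold them overnight. Without one, start late in the afternoon and stimulate overnight, provided someone can refrigerate the plate at 16 hours. Still add brefeldin at two hours, since IFN-γ secreted overnight may activate bystander MAIT and γδ cells, which you would then need to gate out.
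4. The next afternoon, stain for viability, then CD3, CD4 and CD8. Fix, permeabilise and stain for IFN-γ, IL-2, TNF and CD154.
5. Acquire the whole sample, aiming for at least 100,000 CD4 cells. Report background-subtracted frequencies of cells expressing at least two of the four functional markers, along with each marker individually.

Since you can't repeat anything, titrate the antibodies and rehearse the exact schedule on cells from a recently vaccinated volunteer. Freeze extra aliquots as a control for every run, buy single reagent lots, and define a positive response beforehand. If a vial recovers poorly, shrink the SEB well first.

ELISpot is the better choice if detecting weak baseline responses matters more than the split, or antibodies prove too expensive. Use triplicates of 250,000 cells for 18 to 24 hours, which fits neatly between afternoons. Getting the split would require subset depletion and more cells. A supernatant ELISA gives neither cell frequencies nor the split, so I wouldn't spend vials on it.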